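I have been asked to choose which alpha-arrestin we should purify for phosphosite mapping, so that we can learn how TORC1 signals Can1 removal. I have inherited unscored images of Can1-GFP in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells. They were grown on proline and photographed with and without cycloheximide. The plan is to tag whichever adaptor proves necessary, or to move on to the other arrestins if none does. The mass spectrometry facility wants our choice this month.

The adaptors that Can1 needs for cycloheximide-induced endocytosis depend on the nitrogen source. On proline, it is internalised even without Art1, Bul1 and Bul2, whereas on ammonium the response requires Bul1/2. These images could therefore lead me to discard the very proteins we should purify. The proline response rests on limited data and has no known mechanism, so I will score the old images separately, but our choice needs new cultures.

1. I will use minimal medium at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Losing the low baseline is acceptable, because cycloheximide still raises TORC1 activity.
2. I will leave out arginine, lysine and histidine, and complement any auxotrophies genetically. Arginine transport exposes the Art1 recognition site, and the other two may do so, which could send me after the wrong protein.
3. I will induce Can1-GFP with galactose, then add 3% glucose for an hour to let it reach the surface.
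4. I will give the four strains and an Rsp5-deficient control 50 µg/mL cycloheximide for three hours, keeping untreated portions. A separate portion gets 5 mM arginine to check Art1 function.
5. I will draw concentric ellipses just outside and inside each cell's membrane, then divide the ring's mean intensity by the interior's. A fall relative to untreated cells indicates endocytosis.
6. I will blot 30-minute samples for faint, slower Can1-ubiquitin bands, which should disappear without the responsible adaptors, and for a rapamycin-sensitive Npr1 shift.

If losing Bul1/2 blocks the response and losing Art1 barely matters, I will nominate Bul1 and Bul2 and purify them from ammonium cultures. My proposal will note that cycloheximide may also inhibit recycling, so we cannot credit vacuolar delivery entirely to TORC1.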